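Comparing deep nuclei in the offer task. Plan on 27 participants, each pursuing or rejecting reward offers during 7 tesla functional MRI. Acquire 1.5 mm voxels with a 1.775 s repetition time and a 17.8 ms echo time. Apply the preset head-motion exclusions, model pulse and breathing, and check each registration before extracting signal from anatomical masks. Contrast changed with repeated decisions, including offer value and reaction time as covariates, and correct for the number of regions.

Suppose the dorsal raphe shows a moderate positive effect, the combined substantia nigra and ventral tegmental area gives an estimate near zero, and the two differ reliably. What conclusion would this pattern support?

BOLD sensitivity is best when the echo time is near the tissue's T2*. Iron shortens T2* in the substantia nigra, to roughly 10 to 20 ms at 7 tesla, which raises the question of whether a near-zero estimate there could just reflect poor signal. That would require severe dropout or a misplaced mask. The 17.8 ms echo is short enough to retain useful nigral signal, registrations are checked individually, and pulse and breathing are modelled for both regions. The combined midbrain mask also averages over many more 1.5 mm voxels than the small dorsal raphe, which lies beside the pulsating aqueduct. Somewhat lower signal per voxel would mainly widen the uncertainty in percent signal change, making a reliable regional difference harder to obtain. Insensitivity is therefore an unlikely explanation.

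The pattern would support the conclusion that dorsal raphe activity is higher when people change a decision than when they repeat it, beyond what offer value and reaction time explain, and that this effect is stronger than in the combined substantia nigra and ventral tegmental area. The direct test between regions is what justifies that comparison.

Report both estimates and their difference with confidence intervals. Describe the result as preferential involvement of the dorsal raphe in decision changes, with no detectable average effect in the dopaminergic midbrain for this contrast.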